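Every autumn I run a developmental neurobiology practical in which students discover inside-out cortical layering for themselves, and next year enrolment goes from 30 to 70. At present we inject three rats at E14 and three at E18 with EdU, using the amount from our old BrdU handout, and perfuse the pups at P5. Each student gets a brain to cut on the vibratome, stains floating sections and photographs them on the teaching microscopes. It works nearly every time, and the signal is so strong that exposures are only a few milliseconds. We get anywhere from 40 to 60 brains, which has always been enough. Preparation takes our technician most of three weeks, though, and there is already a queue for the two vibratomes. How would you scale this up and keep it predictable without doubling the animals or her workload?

Keep the six dams and share the brains. Each P5 brain gives a few dozen useful 80 to 100 µm sections, so groups of four or five, each with one E14 and one E18 brain, need only about 30.

To remove the queue, embed both ages in one agarose block and book cutting slots, or have students stain precut sections from about a dozen brains. Your technician then perfuses fewer pups, and spare sections keep in cryoprotectant at −20°C as next year's backup.

Your signal also suggests room to reduce the EdU. BrdU protocols often use 50 mg/kg or more, and one EdU injection above roughly 25 mg/kg can shrink rat litters. Your seven to ten brains per dam don't prove losses, but a lower dose may raise your yield. Try 10 to 25 mg/kg in one dam per age, compare live births with colony records, and stain a section from every litter before class.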